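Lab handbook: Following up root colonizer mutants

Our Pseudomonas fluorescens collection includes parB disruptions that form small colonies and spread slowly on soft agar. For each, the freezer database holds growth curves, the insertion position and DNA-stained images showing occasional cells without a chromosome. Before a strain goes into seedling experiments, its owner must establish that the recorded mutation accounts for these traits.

1. Build a wild-type replacement construct with sacB, because your verdict should rest on a repaired native locus. In P. aeruginosa, adding a copy can leave segregation and motility faulty even when ParA and ParB blots look normal. Sensitivity to dosage is the suspected reason.

2. Freeze the first-crossover clone and continue whatever its phenotype. It still carries a duplication, so its defects cannot clear parB of blame.

3. Counterselect on sucrose, then use PCR and sequencing to confirm loss of vector, duplication and disruption. Excision can leave either allele behind.

4. Grow parent, mutant, integrant and revertant in one medium to the same phase, since both conditions affect chromosome loss. This also checks whether the warning, which rests on one allele in another species, applies here.

5. Examine about 1,000 cells to detect a defect and at least 5,000 to support recovery. Zero empty cells among N gives a 95% upper limit near 3/N.

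6. Assay swimming and swarming individually, since growth can improve without them. Assign recovered traits to the replaced region, remembering that it may affect neighboring genes.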